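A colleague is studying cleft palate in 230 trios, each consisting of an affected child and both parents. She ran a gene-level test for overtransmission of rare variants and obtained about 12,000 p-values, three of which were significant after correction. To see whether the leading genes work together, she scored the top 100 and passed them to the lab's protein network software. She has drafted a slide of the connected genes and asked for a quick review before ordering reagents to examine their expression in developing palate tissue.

The order should wait until she has rerun the analysis with a shorter input. Heat diffusion with HotNet2 largely keeps whichever supplied genes lie near one another. In a study this small, most of the top 100 are likely to be null, and some will be neighbors anyway. Fewer than half of the genes on her slide might be causal. Using families protects against ancestry confounding, but it does not remove chance from the ranking.

Retreating to her three significant genes would fail too. Their heat would be insufficient to bring in unscored partners, and the program may require 20 genes. Choosing the elbow of a local false discovery rate plot is too unstable to settle the matter.

I recommend this revision:

1. Rank the full set of m p-values in increasing order and obtain q(i) = min[m × p(j)/j] for j ≥ i.
2. Shortlist every gene in the network whose q is under 0.5.
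3. If that yields fewer than 20, continue down the ranking until there are exactly 20 network genes, then stop. This is the normal outcome and no reason to abandon the analysis.
4. Enter −log p as the HotNet2 heat for shortlisted genes, leaving the remainder at zero.
5. Display all four δ settings and highlight genes that survive across them, without picking the most attractive diagram.
6. Read the transmission counts for each gene before buying reagents. Keep any of the three strong hits that drop out for lack of neighbors.

The floor of 20 is a working choice drawn from simulations, and its performance in trios is uncertain. She can check her result by randomly swapping each parent's transmitted and untransmitted haplotypes and repeating the whole analysis many times, with a fresh shortlist each time. If similar clusters often appear, hers is weak grounds for an experiment.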